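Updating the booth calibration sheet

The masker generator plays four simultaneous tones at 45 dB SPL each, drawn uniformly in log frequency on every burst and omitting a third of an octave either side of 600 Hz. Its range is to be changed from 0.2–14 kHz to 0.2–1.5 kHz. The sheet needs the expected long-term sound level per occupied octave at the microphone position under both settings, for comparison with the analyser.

Hastily adding 20 dB would overstate the new entry by about 16 dB. That allowance concerns listeners' detection thresholds when a sparse masker is narrowed around a signal. This sheet records physical energy, for which density arithmetic is correct whatever anyone hears.

1. Add the tone powers to get 45 + 10 log10(4), or 51 dB SPL. The total is the same for both settings because count and level are unchanged.
2. Calculate each width as log2(upper limit / lower limit) minus 2/3, because the omitted band receives no tones. The widths are 5.46 and 2.24 octaves.
3. Subtract 10 log10(width) from the total, because the draws spread average power evenly over those octaves. This gives about 43.6 and 47.5 dB SPL per octave.
4. Average the analyser reading over many bursts, since a single burst contains only four frequencies.
5. Enter 47.5 dB SPL per occupied octave for the new setting, about 4 dB above the old one, with no further allowance.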